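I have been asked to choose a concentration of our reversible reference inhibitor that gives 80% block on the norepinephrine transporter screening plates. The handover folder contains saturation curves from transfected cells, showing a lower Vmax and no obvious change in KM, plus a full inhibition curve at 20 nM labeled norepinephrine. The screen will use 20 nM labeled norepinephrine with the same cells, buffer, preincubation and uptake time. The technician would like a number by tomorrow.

Most people would read the concentration off the existing inhibition curve, and that is my first thought too. Is there any reason it would not carry over?

It could fail if I were moving to a different substrate level. A busy transporter can accumulate facing inward, so an inhibitor that favors that conformation becomes more potent as substrate rises. The accompanying drop in KM is easily lost in fitting error. If I had to predict from tracer to saturating norepinephrine, those saturation curves would not justify a constant IC50, and I would measure it at both ends.

But the curve was collected at 20 nM, and the screen runs at 20 nM. The ions and timing match as well. The inhibitor will meet the same mixture of conformations, so any preference it has is already included in the measured potency. I can use the ordinary calculation.

First, I will subtract nonspecific uptake and express each well as a fraction of its vehicle control.

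Second, I will fit the IC50 and Hill slope h, checking that both plateaus are defined and that inhibition approaches completion.

Third, I will calculate IC80 = IC50 × 4^(1/h), taking h as positive. With a slope of one, that is four times the IC50. I will make sure the answer falls within the tested range and obtain its confidence interval from the fit.

Fourth, I will put that concentration on the first screening plate alongside the usual vehicle and background wells, where it should leave about a fifth of specific uptake.

Finally, I will record the concentration in the protocol together with the assay conditions it applies to. This job needs neither a mechanism nor an extra substrate series, so the technician can have the number today.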